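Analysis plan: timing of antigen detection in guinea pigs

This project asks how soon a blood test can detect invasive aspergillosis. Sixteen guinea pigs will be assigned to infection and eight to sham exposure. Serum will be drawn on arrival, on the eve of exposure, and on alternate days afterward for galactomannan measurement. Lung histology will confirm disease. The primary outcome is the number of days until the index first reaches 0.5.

A positive index arises whenever serum contains material that binds the assay antibody, whether or not it came from infection. Some rabbits read persistently high without being infected. A guinea pig doing the same would look like an instant detection and falsely shorten our estimate. The rabbit evidence is limited and may not transfer, so our first shipment will serve as the check.

Arrival samples will therefore be assayed immediately, because a single run at the end would reveal unusable animals after replacement had become impossible. Any animal at or above 0.5 will be resampled and, if still positive, replaced. The eve-of-exposure results must also be read before assignment. With a failure fraction p, filling 24 places takes about 24/(1 − p) candidates.

Later sera will be tested together under code. Animals turning positive after exposure stay in the analysis. Any baseline-positive animal enrolled by mistake will be omitted from the timing estimate by a blinded analyst, with its histology retained. We will report screening failures, exclusions by group, and detection times with and without excluded animals.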